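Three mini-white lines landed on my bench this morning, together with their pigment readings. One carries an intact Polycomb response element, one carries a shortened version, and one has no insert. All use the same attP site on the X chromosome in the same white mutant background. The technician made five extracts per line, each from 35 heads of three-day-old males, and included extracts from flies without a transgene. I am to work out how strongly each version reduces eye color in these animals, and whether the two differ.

Before dividing anything, I should check what is being compared. Mini-white causes trouble when heterozygotes are compared with homozygotes on the assumption that pigment should double. At some sites the bare reporter rises much further, and a doubling then conceals silencing. In that design I would divide the test line's heterozygote/homozygote ratio by the bare reporter's.

These flies are males with an X-linked insertion. Each has one copy and no homologous copy to pair with, so that problem cannot arise. A direct comparison of the lines will do.

1. I'll confirm from the records that the extraction volumes and rearing conditions were the same. Age, sex, head number and site already match.
2. I'll subtract the mean reading of the nontransgenic extracts from every other reading. If a line lies close to that background, I'll flag it, because dividing by a tiny value gives an imprecise ratio.
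3. I'll calculate a mean and standard error for each line. The sample size is five, since the heads in each extract were pooled.
4. For each version, I'll divide the no-insert mean by that version's mean. This repression index is above 1 if the fragment lowers pigment and below 1 if it raises it.
5. I'll attach an uncertainty to each index. For independent means well above background, its relative standard error is approximately the square root of the sum of their squared relative standard errors.
6. I'll compare the versions by dividing shortened-line pigment by intact-line pigment, with a confidence interval. An interval wholly above 1 means the shortened version represses less.
7. I'll report the individual readings, the three means and the ratios.

My conclusion will concern single-copy repression in adult male eyes at this site, which is what I was asked about. I can finish it with the data in hand.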